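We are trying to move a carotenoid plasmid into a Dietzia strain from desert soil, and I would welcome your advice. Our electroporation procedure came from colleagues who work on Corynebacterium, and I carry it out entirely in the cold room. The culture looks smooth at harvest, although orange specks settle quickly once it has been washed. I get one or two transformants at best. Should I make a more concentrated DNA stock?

Try washing at room temperature first. The specks suggest that your cells clump during cold preparation, and extra DNA probably will not reach those inside. Wash half of a culture at the bench and half in the cold room, then compare them by microscopy. Match their densities, ice both finished suspensions equally, and pulse identically. Score each as colonies/(µg of DNA × fraction plated). The benefit has only slim support, from another actinomycete, so repeat with fresh cultures and keep whichever temperature leaves your strain dispersed and transforming well.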